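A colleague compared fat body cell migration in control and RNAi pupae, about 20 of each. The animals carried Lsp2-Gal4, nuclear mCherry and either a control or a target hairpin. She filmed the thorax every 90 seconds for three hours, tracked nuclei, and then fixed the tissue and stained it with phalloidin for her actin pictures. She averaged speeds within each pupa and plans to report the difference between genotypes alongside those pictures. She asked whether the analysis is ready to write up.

It is ready. The thing to ask of a figure pairing actin images with speeds is whether the cells contained an actin-binding reporter while they moved. Under Lsp2-Gal4, both Utrophin-GFP and GMA-GFP alter the speed of these cells, and GMA-GFP does so without conspicuous changes in the images. That is why LifeAct-GFP is preferred for live actin work here, with a check against cells carrying only a nuclear label.

Her actin label, however, was phalloidin, applied after filming and fixation. It cannot have influenced movement that had already been recorded. Her speeds already come from cells free of any actin probe, so she has no reporter to replace and needs no additional cross.

She should go ahead with her planned comparison, taking each track's path length divided by its duration and treating the pupal means as replicates. Region and sampling match between groups. The write-up should give the difference with its confidence interval, state the stage and frame interval, and describe the actin panels as fixed tissue.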